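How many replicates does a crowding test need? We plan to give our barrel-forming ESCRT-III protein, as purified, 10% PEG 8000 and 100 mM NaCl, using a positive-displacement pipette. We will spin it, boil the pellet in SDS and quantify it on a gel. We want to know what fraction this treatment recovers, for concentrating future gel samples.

Viscous PEG invites pipetting errors, but your pipette deals with that.

Crowding a preassembled protein does resemble a known trap. Assembly probably locks away the flexible regions needed for condensation, so intact barrels clump even though their subunits can form droplets. Anyone asking whether the protein can condense must therefore dissociate it first, typically with urea.

Your barrels may well clump too. However, that misleads only when the nature of the dense material matters, and you will dissolve it all in SDS. Protein recovered as aggregate counts just as much as protein recovered as droplets.

Use the stock as it is. Start with three independent preparations in duplicate, keep the incubation and spin constant, and report each pellet as a fraction of its input.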